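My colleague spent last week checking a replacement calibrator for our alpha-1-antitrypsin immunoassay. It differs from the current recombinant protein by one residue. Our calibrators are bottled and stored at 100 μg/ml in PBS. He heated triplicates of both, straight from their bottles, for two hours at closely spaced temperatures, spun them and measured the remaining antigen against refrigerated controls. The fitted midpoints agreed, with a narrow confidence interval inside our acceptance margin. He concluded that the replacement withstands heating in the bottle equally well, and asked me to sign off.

The usual buffer-only comparison has a weakness when it is used to predict behaviour in cells. It omits the macromolecular crowding that encourages proteins to associate, so a variant can appear sound despite a real defect. For that purpose, both proteins should be heated with and without something like 30% Ficoll.

His claim concerns a bottle containing dilute protein in PBS. Nothing crowds the calibrator there, and his samples came directly from the bottles. Adding Ficoll would describe conditions that this material does not meet in storage, so his design is the right one.

The analysis is also appropriate. Each protein was compared with its own refrigerated control, the temperatures were close enough to locate the transitions, and the midpoint difference was judged by its confidence interval. Because that whole interval lies inside our margin, the agreement is informative.

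I am signing off his conclusion as written. The record should state the buffer, protein concentration and heating time alongside the midpoint difference.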